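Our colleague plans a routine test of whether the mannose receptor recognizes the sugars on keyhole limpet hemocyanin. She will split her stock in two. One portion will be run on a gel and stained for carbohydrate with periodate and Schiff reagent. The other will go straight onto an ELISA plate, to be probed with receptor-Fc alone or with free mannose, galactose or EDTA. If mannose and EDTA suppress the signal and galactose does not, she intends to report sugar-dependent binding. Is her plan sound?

Yes. Periodate causes trouble when oxidized protein is offered to a receptor as a supposedly sugar-free ligand. On some plate-bound hemocyanins, oxidation lowers mannose receptor binding but raises binding of macrophage galactose-type lectin, so that material makes an unsafe blank.

Here, however, periodate touches only the gel. The protein in the wells is native, and her conclusion rests on competition and calcium dependence. Inhibition by mannose and EDTA, with none by galactose, supports sugar recognition in the usual way. She should run the plate as planned and report that pattern as sugar-dependent binding.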